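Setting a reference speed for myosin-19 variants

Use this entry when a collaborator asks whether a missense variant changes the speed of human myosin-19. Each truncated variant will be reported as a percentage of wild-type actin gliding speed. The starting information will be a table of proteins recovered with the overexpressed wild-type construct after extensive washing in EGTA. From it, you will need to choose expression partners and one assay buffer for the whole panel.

Measure the reference and every variant in EGTA with 4 µM added calmodulin and no supplementary RLC12B. Every percentage depends on wild type running at full speed.

1. Keep calmodulin on the reagent list. Extensively washed EGTA pulldowns of this construct enrich the light chain RLC12B but not calmodulin, although the motor needs calmodulin under those same calcium-free conditions.

2. Build the table from parallel pulldowns in 1 mM EGTA and 1 mM calcium, each with an IQ-free control. Count hits from either, because calcium exposes calmodulin without losing RLC12B.

3. Coexpress both chains with the heavy chain in insect cells, and purify with calmodulin present. This gives workable motor that still requires supplementation.

4. Add the calmodulin to every chamber, since it raises wild-type speed about threefold. RLC12B alone gives an even but slow reference, and adding it on top of calmodulin lowers the speed, possibly through competition for binding sites.

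5. Omit calcium from the chambers, because it slows the motor. Calculate percentages only against the calmodulin-supplemented wild type.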